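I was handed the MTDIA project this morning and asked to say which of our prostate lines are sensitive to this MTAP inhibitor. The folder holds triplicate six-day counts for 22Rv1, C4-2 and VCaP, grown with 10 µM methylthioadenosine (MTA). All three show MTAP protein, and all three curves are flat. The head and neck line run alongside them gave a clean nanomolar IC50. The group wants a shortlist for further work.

Can I cross these lines off? The positive control tells me that the compound works and that six days suits that particular line. It cannot tell me how long prostate cells need. Slow responders can look untouched at six days and reach nanomolar IC50s by day 12. They may compensate at first by raising MTAP. For now I will mark all three as unresolved, and nobody should use them as negative comparators.

What I need most is longer exposure.

1. I will schedule at least 12 days of continuous treatment.
2. I will cross a broad MTDIA series, beginning near 1 nM, with 0, 10 and 20 µM MTA, giving each MTA level its own inhibitor-free control. The cells' own MTA escapes into the medium, so unsupplemented cultures may show almost nothing. Even 10 µM can greatly understate the sensitivity seen at 20 µM.
3. Every 48 hours I will replace the medium, inhibitor and MTA.
4. On days 4, 8 and 12 I will count viable cells in a small aliquot and move the rest into larger vessels. Confluent controls would stop growing and hide an effect.
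5. I will correct each count by dividing by the product of the fractions kept at earlier passages. Then I will divide treated counts by the matching MTA-only counts. The absolute IC50 is the dose where that ratio is 0.5.
6. If the IC50 is still dropping, I will extend the run. Midcourse readings can be erratic, so I will repeat any that conflict.
7. I will report each IC50 with its day and MTA concentration.

I could blot for MTAP around day 4, but the link to delayed response is only correlative, so the counts must decide. A line comes off the shortlist only if it stays flat for the whole course.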